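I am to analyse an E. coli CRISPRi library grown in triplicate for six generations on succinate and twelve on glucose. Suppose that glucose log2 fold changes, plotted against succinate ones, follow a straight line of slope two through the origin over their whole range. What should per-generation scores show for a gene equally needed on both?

Dividing by generations builds a proportion into the analysis, and a wrong built-in assumption distorts whatever is still being estimated. Brain imagers who impose too few networks on their scans get extra connections, probably because distinct signals are forced together. In screens of unequal length, depletion can grow out of proportion to generations, and division then produces false condition-specific genes. That would call for aligning strain doublings by cyclic LOESS.

But the proportion has to be wrong for this to happen. My line is straight throughout, and its slope equals twelve over six, so the proportion holds. I'll divide by six and twelve as usual, and expect that gene's two scores to agree within replicate noise.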